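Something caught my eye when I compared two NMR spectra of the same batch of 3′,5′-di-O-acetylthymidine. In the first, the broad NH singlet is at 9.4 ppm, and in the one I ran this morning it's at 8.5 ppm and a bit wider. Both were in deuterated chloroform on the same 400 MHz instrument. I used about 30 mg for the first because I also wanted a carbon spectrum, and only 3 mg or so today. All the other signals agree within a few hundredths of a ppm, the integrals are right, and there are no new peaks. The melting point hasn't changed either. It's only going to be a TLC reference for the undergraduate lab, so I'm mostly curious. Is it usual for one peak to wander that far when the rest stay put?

Yes, that's quite usual for an NH, and your sample is fine. In chloroform, thymine rings pair up through hydrogen bonds between the imide NH and a neighbour's carbonyl, which moves that proton downfield. Free and paired molecules exchange quickly, so you see one averaged signal. Diluting tenfold leaves fewer pairs, and a move from 9.4 to 8.5 ppm is about what I'd expect. The carbon-bound protons hardly notice.

The extra width probably comes from exchange with traces of water, which count for more in a dilute sample.

If you ever want a reproducible NH shift, use deuterated DMSO, where it sits near 11.4 ppm almost regardless of concentration. Otherwise, go ahead and use it as your TLC reference.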